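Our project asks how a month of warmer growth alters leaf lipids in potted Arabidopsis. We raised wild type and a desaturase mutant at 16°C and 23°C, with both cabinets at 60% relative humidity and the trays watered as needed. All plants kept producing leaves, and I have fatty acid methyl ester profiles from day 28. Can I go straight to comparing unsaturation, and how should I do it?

Yes, go ahead. Humidity needs raising to 80% or more when potted Arabidopsis is kept for weeks above about 32°C, where drier air can stall growth despite watering. Your warmer cabinet is only 23°C, and 60% humidity there is an ordinary growing condition.

Convert each profile to mol%, multiply each fatty acid's share by its number of double bonds, add the products, and divide by 100. Compare this double bond index by genotype, temperature and their interaction. Expect a modest decline in the warmer wild type, and confirm it with the cabinets swapped.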